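Seeing a mutant cytokine barely stick to a purified receptor chain, a hurried reader might decide that this signalling protein cannot attach to cells. It may attach very well. The complete receptor has another chain, which probably does the catching, and the purified test never offered it.

Cancer biologists meet a similar surprise. An altered form of the protein EWS/FLI can scarcely switch on a gene from a short DNA repeat, yet work strongly when the repeat sits in its natural stretch of DNA. Neighbouring proteins may be assisting. The mechanisms differ, but each stripped-down test undersells its subject.

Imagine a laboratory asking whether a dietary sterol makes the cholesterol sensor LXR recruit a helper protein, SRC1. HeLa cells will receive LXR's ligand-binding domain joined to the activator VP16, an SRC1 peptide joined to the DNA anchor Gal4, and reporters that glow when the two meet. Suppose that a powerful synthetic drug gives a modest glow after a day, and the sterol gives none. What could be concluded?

Once again, a molecule is being examined away from its usual company. Companions can provide extra grip or keep a protein in working shape, and faint interactions are the first to vanish without them. LXR normally pairs with a protein called RXR, the counterpart of the second chain and the promoter's neighbours. If RXR is scarce, an active sterol could be written off while the drug scrapes through.

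That happens with LXR's relative FXR. In HeLa cells, weaker bile acids seem unable to recruit SRC1 until RXR is supplied, even though Gal4 already anchors the system to DNA. Whether LXR behaves likewise needs testing, so the blank is inconclusive. The laboratory should compare solvent, drug and sterol with and without an unfused RXRα plasmid, starting near 5 ng per well in a 96-well plate and keeping total DNA equal. Any newly revealed signal should disappear when LXR is omitted but VP16 and RXR remain.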